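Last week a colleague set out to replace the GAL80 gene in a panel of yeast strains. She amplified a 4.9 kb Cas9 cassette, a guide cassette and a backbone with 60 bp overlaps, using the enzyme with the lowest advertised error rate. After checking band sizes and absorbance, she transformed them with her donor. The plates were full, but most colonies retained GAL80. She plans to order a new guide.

Her checks cannot detect missing overlaps, which can leave a long amplicon looking normal while yeast closes the plasmid without it. Before replacing the guide, she should re-amplify each purified, diluted fragment with roughly 20-nucleotide primers matching its very ends. The original tailed primers would conceal the defect by repairing it. If a fragment fails while a correctly assembled plasmid amplifies, she should remake it with another polymerase, such as PrimeSTAR GXL, and test again. Intact ends can matter more here than the lowest error rate.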